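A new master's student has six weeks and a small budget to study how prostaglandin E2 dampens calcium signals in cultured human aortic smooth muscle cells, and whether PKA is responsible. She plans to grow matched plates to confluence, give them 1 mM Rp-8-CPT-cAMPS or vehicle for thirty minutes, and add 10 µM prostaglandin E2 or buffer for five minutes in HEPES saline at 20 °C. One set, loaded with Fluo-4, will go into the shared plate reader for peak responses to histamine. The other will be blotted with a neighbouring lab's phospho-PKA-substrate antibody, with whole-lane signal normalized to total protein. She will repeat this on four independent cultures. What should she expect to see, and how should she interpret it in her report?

Prostaglandin E2 should lower the histamine peak and increase PKA-substrate phosphorylation. The inhibitor, however, may clearly reduce the blot signal while barely restoring the calcium response, inviting the mistaken conclusion that PKA is not responsible.

The difficulty is the agonist dose. The cAMP-coupled EP2 and EP4 receptors bind prostaglandin E2 at roughly one to a few tens of nanomolar, and amplification can make the downstream response more sensitive still. At 10 µM, the dose is probably hundreds to thousands of times that needed for half-maximal suppression. Rp-8-CPT-cAMPS competes with cAMP, so surplus cAMP works against it. If half-maximal suppression required 10 nM, even a tenfold loss of sensitivity would only move the effect from 99.9% to 99% of maximum. The true reserve in these cells is uncertain, but four cultures could never resolve a difference of that order. The blot would not expose the problem, since bulk phosphorylation can fall while the few targets controlling calcium remain sufficiently phosphorylated.

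Poor inhibitor entry is a lesser concern with a lipophilic analogue given at 1 mM for thirty minutes. Working at 20 °C slows signalling but helps retain Fluo-4, and five minutes should suffice for cAMP to rise.

She should therefore replace the single dose with a prostaglandin E2 series from 0.1 nM to 10 µM in tenfold steps, with and without inhibitor. Including buffer controls, triplicates take 42 wells per culture, and her planned blots can use a dose near the midpoint. With each curve normalized to its own buffer control, a consistent rightward shift alongside reduced phosphorylation would support a role for PKA, even if maximal suppression is unchanged. No shift despite a suppressed blot would suggest another pathway without proving it, and no change in either assay should be reported as inconclusive.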